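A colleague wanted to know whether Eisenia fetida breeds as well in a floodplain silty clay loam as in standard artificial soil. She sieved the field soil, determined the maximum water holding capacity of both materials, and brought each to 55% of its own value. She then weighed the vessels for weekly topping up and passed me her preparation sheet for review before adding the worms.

Soils at the same percentage of capacity can hold their water at very different suctions. Her artificial soil should be near −40 hPa (pF 1.6), while the floodplain soil could be drier than −1,000 hPa, enough to suppress breeding. I recommended measuring both retention curves with a suction table and pressure plate, reading off the artificial soil's suction, and wetting the field soil to match. That probably means about 75% of capacity. Because this figure rests on few soils, she should verify it by tensiometer in a worm-free vessel after two days.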